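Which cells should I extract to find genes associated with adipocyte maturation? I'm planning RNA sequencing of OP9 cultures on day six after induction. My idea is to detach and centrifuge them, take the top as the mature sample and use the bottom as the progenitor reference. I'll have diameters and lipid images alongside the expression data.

Day-six OP9 is the key detail: all stages pellet, including large adipocytes. Expect no floating layer, so your supposed progenitor reference would contain the mature cells and spoil the expression contrast.

Cultured adipocytes float in some other preparations, so inspect each fraction for nucleated, lipid-rich cells, checking counts and sizes against an unspun aliquot. Judge maturity by diameter plus droplets, since small cells stain too. Keep the pellet and obtain your two samples by gentle size sorting, preferably with a calibrated micropillar array (deterministic lateral displacement).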